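Can a cell pass inspection and still fail at its job? Pancreatic progenitors grown from stem cells may carry both standard identity markers yet yield few insulin-making cells, possibly because their patterning has shifted toward intestine. An inspection made partway through cannot vouch for the steps that remain.

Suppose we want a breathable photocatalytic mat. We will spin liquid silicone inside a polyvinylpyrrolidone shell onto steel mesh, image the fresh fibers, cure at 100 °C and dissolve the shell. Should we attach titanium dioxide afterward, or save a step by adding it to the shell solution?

Here too, inspection precedes the demanding step, and so can overstate success.

| Stage | Cells | Mat |
|---|---|---|
| Early sign | Identity markers | Smooth fibers |
| Still ahead | Differentiating | Curing, then standing unsupported |
| Real goal | Insulin production | Airflow |

The shell holds its shape whatever the core's condition, so images could approve a mat that later seals.

Attach afterward. Zinc oxide in the shell can leave a nearly airtight film, possibly by hindering curing. For titanium dioxide this is only a suspicion, which comparing washed, shell-loaded mats with several particle-free controls for airflow would settle. Start from the zinc oxide recipe: cure particle-free fibers for 24 hours, rinse three times in ethanol, then graft from isopropanol under 365 nm light at 5 mW/cm² for two hours.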